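Why would a cellulose powder yield too little glucose? I have been reading that the customary hour in strong sulfuric acid leaves some coarse grades partly undissolved, probably because acid enters their packed interiors slowly. Whatever stays solid goes uncounted. More generally, an assay reports only on the portion of a sample that its reagent reaches.

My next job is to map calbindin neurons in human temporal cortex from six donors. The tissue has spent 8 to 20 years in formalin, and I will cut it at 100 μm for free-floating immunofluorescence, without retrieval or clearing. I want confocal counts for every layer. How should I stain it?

I too am asking a reagent to travel into something dense. My antibody corresponds to the acid, and the cross-linked section to a coarse grain. If labeling fades below the surfaces, I will undercount neurons and may blame lost epitopes.

The cellulose is milled and soaked for longer, but I need my anatomy intact. What often rescues faint, shallow labeling in archived brain is renewing the antibody, probably because it diffuses slowly or becomes depleted.

I will first put the sections, in buffered saline, under ultraviolet light for 18–24 hours, since autofluorescence hides weak signal. After permeabilizing and blocking, I will plan on three 72-hour rounds of primary at 4 °C with shaking, each freshly made at an ordinary 1:200, then two 2-hour rounds of fresh secondary. On adjacent sections from the longest-fixed brain, I will compare one, two and three primary rounds, and keep the fewest that label evenly from face to face.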